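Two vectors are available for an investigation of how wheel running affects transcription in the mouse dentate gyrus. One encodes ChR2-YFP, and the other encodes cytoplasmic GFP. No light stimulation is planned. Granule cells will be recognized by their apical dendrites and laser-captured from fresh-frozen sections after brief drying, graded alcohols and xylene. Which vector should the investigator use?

ChR2-YFP is the better choice, even without stimulation. Its fluorophore is fused to a transmembrane protein and therefore survives this preparation, outlining both the cell body and the dendrites. The same is true of eNpHR3.0-YFP. Cytoplasmic GFP seems simpler and looks clear after paraformaldehyde fixation, yet it becomes undetectable in unfixed mouse brain sections after air-drying, ethanol and xylene.

If cell bodies were sufficient, the soluble reporter would deserve a pilot with fresh embedding and sections held frozen until rapid dehydration. Such optimized handling can leave EGFP diffusely marking somata, but it should not be relied on for dendrites.

Because ChR2 is a functional channel that might influence transcripts, give runners and sedentary controls the same vector. Aim to label about one granule cell in ten, and cut sections at 10–12 µm onto glass. Directly before each session, allow five minutes of air-drying, 30 seconds in each of 75%, 95% and 100% ethanol, and one minute in xylene. Capture the cells whose YFP outline includes an apical dendrite.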